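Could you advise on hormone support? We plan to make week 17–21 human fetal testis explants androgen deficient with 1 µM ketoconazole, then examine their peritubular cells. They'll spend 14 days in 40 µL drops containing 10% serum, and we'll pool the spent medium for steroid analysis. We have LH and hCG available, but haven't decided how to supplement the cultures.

Either hormone would press the accelerator while your drug applies a partial brake. A pathway treated like that may keep running at close to its control rate.

In these explants, hCG can erase significant suppression by ketoconazole, probably by offsetting the enzyme block. Normal-looking peritubular cells would then tell you nothing about deficiency, though you might think they tolerated it. Not every lab finds the same, so test suppression in your hands.

Keep both hormones out of the base medium, and use 1 IU/mL hCG only in a separate responsiveness arm. Even at your ages, unstimulated tissue makes enough testosterone to reveal inhibition in the 14-day pool. Expect a drop of around 30–45%. Split each fetus between drug and vehicle, both with 0.1% DMSO, and establish that drop by LC-MS/MS before reading your sections.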